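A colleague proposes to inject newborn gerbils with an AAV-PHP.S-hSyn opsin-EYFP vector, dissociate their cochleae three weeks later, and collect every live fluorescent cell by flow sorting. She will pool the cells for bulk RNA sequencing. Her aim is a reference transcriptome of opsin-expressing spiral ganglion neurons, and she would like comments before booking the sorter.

Fluorescence alone cannot define neurons here. After neonatal delivery in gerbils, at least one construct with this capsid and promoter labels most inner hair cells, whose transcripts could then pass as neuronal.

First section about three injected cochleae and one from an untreated pup. Stain for EYFP, parvalbumin and calretinin, and tally all inner hair cells and the positive ones in each turn. An unbroken negative row alongside positive neurons supports her gate. Until she has that evidence, she should dissect the ganglion away from the organ of Corti before dissociating it.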